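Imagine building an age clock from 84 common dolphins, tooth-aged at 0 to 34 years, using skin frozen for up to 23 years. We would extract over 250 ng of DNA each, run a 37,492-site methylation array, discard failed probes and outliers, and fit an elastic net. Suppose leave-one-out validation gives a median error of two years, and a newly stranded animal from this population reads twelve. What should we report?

Methylation clocks were developed largely on well-preserved human samples with known birth dates, so I want to see which of those advantages carry over. First, the probes must match the genome. A human array would transfer poorly, but 37,492 sites corresponds to the mammalian array designed around conserved sequences. Dolphin DNA should suit it, and probes that fail or carry no age signal will be dropped or given little weight.

The method also relies on methylation surviving storage. Could 23 years in a freezer shift the readings? Methylcytosine is a stable covalent mark in frozen tissue, and the array measures a ratio on short stretches of DNA, so moderate fragmentation matters little. More than 250 ng is adequate input, and badly degraded samples should fail quality control. Storage would have to shift many clock sites in a coordinated way to add years of error, which seems unlikely. The validation error also already includes whatever noise storage contributed. I could plot residuals against freezer time, but I see no reason to expect a fresh sample to read very differently.

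Finally, the method assumes trustworthy ages. Here they come from tooth layers, which are approximately annual but become crowded and harder to count in old animals. Together with the elastic net's pull towards the average, that could make the oldest dolphins read too young. Twelve is well inside the training range, where both effects should be small.

I would report an estimated age of about twelve years, with a median absolute cross-validation error of two years against tooth ages, provided the new sample passes the same quality checks. About half of the validation animals were missed by more than two years, so ten to fourteen is only a rough 50% range. Any 90% or 95% prediction interval should come from the held-out residuals and will be wider.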